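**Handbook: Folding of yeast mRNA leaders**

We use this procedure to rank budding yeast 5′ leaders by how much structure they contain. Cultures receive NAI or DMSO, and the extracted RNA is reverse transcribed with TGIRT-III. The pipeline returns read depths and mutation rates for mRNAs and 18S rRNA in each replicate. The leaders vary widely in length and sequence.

1. **Plan for adenine to give the weakest signal.** Although it responds strongly in other SHAPE protocols, it can come last with NAI and TGIRT-III. A shared scale could therefore rank an open, A-rich leader as highly structured.
2. **Measure the shortfall before scaling.** At sites with 1,000 or more reads in both libraries, take the NAI rate minus the DMSO rate. Divide the adenine mean by the mean for C, G and U in every replicate. Support for this ranking is narrow, so there is no standard factor to borrow.
3. **Examine exposed, unpaired 18S positions.** Pairing cannot explain adenines that lag behind other bases there.
4. **Choose a remedy if needed.** Try normalizing by base if unpaired adenines still score above paired ones. Otherwise, withhold adenine constraints from folding, since scaling would only enlarge noise. These remedies are unproven, so retain one only if the 18S prediction improves.
5. **Rank leaders twice, once without adenines.** Averaging along a leader reduces noise but preserves composition bias, so distrust any apparent structure that vanishes in the second ranking.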